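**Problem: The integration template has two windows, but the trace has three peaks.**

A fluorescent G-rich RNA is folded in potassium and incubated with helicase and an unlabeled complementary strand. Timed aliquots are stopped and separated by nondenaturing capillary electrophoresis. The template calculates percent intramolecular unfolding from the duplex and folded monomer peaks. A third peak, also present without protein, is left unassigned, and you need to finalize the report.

**Likely cause:** The extra peak may be intermolecular quadruplex, which can supply all the duplex while the monomer stays folded.

**Remedy:** Assign peaks using folded RNA, a duplex standard and lithium-annealed RNA, in which intermolecular quadruplex should diminish. Divide each RNA peak's area, corrected for migration time, by the sum of all such areas. Plot every fraction, and calculate unfolding from the monomer fraction m as 1 − m(t)/m(0). Compare replicates with enzyme-free runs, since helicase preferences are poorly established. A flat m means no detectable intramolecular unfolding, even when duplex rises.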